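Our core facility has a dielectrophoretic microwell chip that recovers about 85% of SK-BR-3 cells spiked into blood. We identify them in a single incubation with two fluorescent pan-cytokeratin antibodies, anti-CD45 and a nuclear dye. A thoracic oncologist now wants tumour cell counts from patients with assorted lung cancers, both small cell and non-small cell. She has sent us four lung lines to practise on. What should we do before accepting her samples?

Rebuild the stain around the dimmest of those lines. SK-BR-3 has abundant cytokeratin, so it cannot tell you how the assay handles weak expressers. Direct conjugates can overlook around nine tenths of those, even with wide isoform coverage.

Amplify the signal by letting several secondaries bind each primary. After fixation and permeabilisation, work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block.

1. Apply unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes, then wash three times.
2. Apply Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE clone 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes, then wash three times.
3. Score nucleated cells that have cytokeratin and lack CD45.

Clone 5B1 is IgG2a. An IgG1 CD45 antibody or a general anti-mouse secondary would make leukocytes look cytokeratin-positive.

Set thresholds with the dimmest line, unspiked blood and a control lacking cytokeratin primaries. Then measure recovery from replicate spikes of about 10, 100 and 1,000 cells per line. Expect some losses to remain, since dielectrophoresis pulls weakly on small cells.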